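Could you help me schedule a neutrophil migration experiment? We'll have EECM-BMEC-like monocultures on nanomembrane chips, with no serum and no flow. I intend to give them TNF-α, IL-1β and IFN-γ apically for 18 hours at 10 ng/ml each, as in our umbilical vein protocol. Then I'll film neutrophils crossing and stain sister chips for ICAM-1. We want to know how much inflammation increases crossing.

Schedule a dose pilot before you book blood donors. Your concentration is a thousand times the 10 pg/ml each at which neutrophils readily cross this endothelium, and some barriers leak even there. Most fail at 25 pg/ml, and cells visibly disappear at 50 to 100. You could end up filming neutrophils on bare membrane.

1. Since that pattern comes from a single line, treat yours apically for 18 hours with 0, 1, 10, 25, 50 and 100 pg/ml each, plus your 10 ng/ml.
2. Look for gaps by phase contrast while the cells are alive, and report any chips too damaged to use.
3. Run a one-hour lucifer yellow assay, because a complete-looking layer can leak. Calculate endothelial permeability, Pe, from 1/Pe = 1/Ps − 1/Pm, where Ps is the whole system and Pm a coated, cell-free chip. Accept up to 0.6 × 10⁻³ cm/min as tight if untreated chips pass.
4. Normalize ICAM-1 to that run's controls, expecting only a modest rise at 10 pg/ml.

Build the migration experiment around 10 pg/ml each, and reduce it if the pilot shows gaps or more leak than you can accept.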